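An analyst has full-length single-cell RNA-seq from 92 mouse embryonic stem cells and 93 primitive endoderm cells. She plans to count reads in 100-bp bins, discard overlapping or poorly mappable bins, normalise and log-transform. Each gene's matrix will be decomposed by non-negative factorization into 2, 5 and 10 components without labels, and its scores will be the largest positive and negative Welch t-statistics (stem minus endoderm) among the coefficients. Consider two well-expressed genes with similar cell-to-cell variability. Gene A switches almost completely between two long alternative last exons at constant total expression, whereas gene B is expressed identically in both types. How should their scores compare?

Let's picture gene A's matrix. Stem cells have coverage over one last exon, endoderm cells over the other, and both share the upstream exons. Two components can capture those patterns, so we expect one coefficient to be higher in stem cells and another in endoderm. Constant total expression doesn't cancel this, because we test each coefficient separately.

Could the factorization miss the switch without labels? Coverage noise would have to swamp a nearly complete change across many bins, which is unlikely in a well-expressed gene, particularly with up to ten components available. Filtering would hurt only if it removed most of the distinguishing bins, and nothing suggests that here.

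For gene B, the components describe variation unrelated to cell type. We take extremes from 17 correlated statistics, so chance gives us roughly plus and minus 2, occasionally 3. By comparison, with about 92 cells per group, a separation of two standard deviations already gives a t of about 14.

We should therefore expect gene A to have both a large positive and a large negative score, roughly ten or more in magnitude, while gene B stays near the chance range. Gene A should rank well above gene B.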